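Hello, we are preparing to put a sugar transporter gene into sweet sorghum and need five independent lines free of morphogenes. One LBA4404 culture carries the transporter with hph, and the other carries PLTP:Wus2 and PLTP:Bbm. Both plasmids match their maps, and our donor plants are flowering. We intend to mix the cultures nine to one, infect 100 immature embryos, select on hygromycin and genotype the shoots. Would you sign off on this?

Yes, proceed as planned. Mixing cultures can fail when a weak promoter such as Axig1 drives Wus2, because too little WUS protein reaches neighbouring cells that hold only the trait. Your Wus2 is already driven by the strong PLTP promoter, so that concern does not apply and the vector can stay.

At a planning rate of one independent, morphogene-free event per ten embryos, 100 embryos gives a twofold margin. Discard escapes and morphogene carriers after PCR, and revise the rate from your first batch, since your genotype may yield less.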